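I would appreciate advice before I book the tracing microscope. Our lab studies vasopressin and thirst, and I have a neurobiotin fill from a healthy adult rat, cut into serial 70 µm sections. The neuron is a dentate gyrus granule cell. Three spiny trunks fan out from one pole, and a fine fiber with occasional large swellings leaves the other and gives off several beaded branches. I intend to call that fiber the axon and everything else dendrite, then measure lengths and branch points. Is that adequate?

Your assignment is appropriate. It would become unreliable if you were tracing a vasopressin magnocellular neuron, where several axon-like processes can arise independently and end up in the dendritic total. What decides the matter is the identity of the filled cell, and yours is a dentate granule cell. These normally send one axon, the mossy fiber, into the hilus and onward to CA3. The beaded branches you describe come off that fiber, so they are ordinary collaterals.

Begin by aligning neighboring sections using blood vessels and cut ends. Trace the three spiny trunks into the molecular layer as dendrites. Then trace the fine fiber and all its branches as one axonal tree, in which large swellings are expected.

Measure the mounted section thickness and correct depth for shrinkage. Sum length and branch points separately for the dendrites and the axon, and flag any endings that fade or are cut off, since those make the totals underestimates. You do not need to book extra time to hunt for further axonal origins.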